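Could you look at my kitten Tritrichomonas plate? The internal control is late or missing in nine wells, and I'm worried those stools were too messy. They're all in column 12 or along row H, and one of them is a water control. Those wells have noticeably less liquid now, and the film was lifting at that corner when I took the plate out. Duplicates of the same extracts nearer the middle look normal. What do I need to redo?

This looks like evaporation from the lifted film. The water control failed too and the central duplicates are fine, so the stools aren't to blame and you don't need to re-extract.

Treat those nine wells, and any others that lost volume, as invalid. Rerun the affected extracts with fresh positive and water controls. The central results can stand if their internal controls, the positive control and another water control passed, and your protocol accepts single wells. If that was your only water control, repeat the plate.

Use fresh film, press firmly around the edges with an applicator, spin briefly, and check that the lid closes evenly. Bag the old plate and wipe down the area, since a lifted seal can leak amplicon. If that corner fails again, have the heated lid checked.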